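When you call pseudouridine from RNA004 nanopore direct RNA sequencing, requiring a U-to-C miscall as confirmation can discard real sites. In synthetic RNA, some fully modified sites give only a few percent mismatch and fail even a 10% cutoff, while Dorado's pseudouridine model detects at least nine in ten modified reads there. In human GM12878 poly(A) RNA, most Dorado calls fall below 20% mismatch, although how many are real is unknown.

The change in pore, chemistry and basecaller since RNA002 is a possible explanation, but the miscall may instead depend mainly on sequence context, so low mismatch does not rule out a site on RNA002 either. On RNA004, mismatch well above an unmodified control still supports a modification once variants are excluded, though it does not measure occupancy.

Results differ between labs, so check your own data. Tabulate C fraction and Dorado occupancy at several sites independently known to be highly pseudouridylated in your cell type, each with at least 20 reads, and compare them with unmodified RNA. If mismatch is low where Dorado is high, drop the mismatch requirement. If mismatch is well above background, keep it as supporting evidence. If both are low, test a synthetic standard before trusting negative calls.

One way to curate calls is as follows.

1. Exclude genomic variants and require at least 20 reference-matching reads per site.
2. Calculate occupancy as the fraction of those reads that Dorado calls modified. Pseudouridine itself can cause C calls, and whether counting them improves accuracy is not established, so report occupancy both ways where they are common.
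3. Process unmodified in vitro transcribed RNA with the same model and thresholds. Subtract its false-positive rate for the 9-mer centred on each site.
4. Keep sites whose adjusted occupancy reaches 20%. In GM12878 and HEK293 cells, expect the subtraction to remove about a fifth of calls.

Dorado's accuracy at partial occupancy and across sequence contexts is not established, so reserve high confidence for sites with independent support, such as chemical mapping in the same cell type. In HEK293 cells, Dorado calls barely overlap chemical maps, but the maps also disagree with each other, so absence from one does not prove an artefact.

Call RNA004 sites from Dorado occupancy against an unmodified control, and do not reject a site for low mismatch alone.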